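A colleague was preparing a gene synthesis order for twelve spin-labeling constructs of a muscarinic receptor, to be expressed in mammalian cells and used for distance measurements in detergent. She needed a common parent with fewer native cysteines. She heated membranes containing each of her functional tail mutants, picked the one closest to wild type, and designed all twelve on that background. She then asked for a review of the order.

Ordering now could build the same instability into all twelve constructs. Her parent may lack a palmitoylation site, a loss that membranes can conceal and detergent can expose, while a discarded mutant might purify well. Such reversals are thinly documented but easy to check. She should purify every candidate and wild type into the final detergent under matched conditions, heat them near 40 °C, and compare the proportion of activity each retains. She should also map palmitate by tandem mass spectrometry, avoiding reducing agents. Those results should determine the parent, whatever the membranes showed.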